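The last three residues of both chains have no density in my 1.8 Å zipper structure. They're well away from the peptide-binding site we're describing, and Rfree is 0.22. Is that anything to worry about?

No, that's entirely normal. The ends of zippers often fray, so a few terminal residues can be invisible even at 1.8 Å. Your Rfree is reasonable for that resolution, and disorder so far from the binding site shouldn't affect your interpretation.

End each chain at the last residue with convincing backbone density, rather than building the rest at zero occupancy. Include the full construct sequence when you deposit, and the missing residues will be listed as unobserved.

One sentence in the methods covers it: "The three C-terminal residues of each chain lacked interpretable density and were not modelled."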